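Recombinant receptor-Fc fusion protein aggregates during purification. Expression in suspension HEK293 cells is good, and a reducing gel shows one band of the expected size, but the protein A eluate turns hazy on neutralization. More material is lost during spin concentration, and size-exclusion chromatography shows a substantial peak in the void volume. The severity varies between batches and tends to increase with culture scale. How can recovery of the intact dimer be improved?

The likeliest cause is acid damage during protein A elution. Larger batches usually give a more concentrated eluate that spends longer at low pH, and the partly unfolded protein precipitates on neutralization.

For the next run, elute with 50 mM acetate containing 0.3 M arginine hydrochloride at the highest pH that works, starting around 4.0 and stepping down to 3.6. Collect into tubes containing enough 1 M Tris, pH 8.5, to neutralize each fraction, and mix immediately. Work out that volume with blank buffer, aiming to finish about one pH unit from the protein's pI. Dilute the peak below 1 mg/ml.

Three other causes are worth considering:

- Aggregates may form in culture, often through mispaired disulfides that a reducing gel hides. Look for species above the dimer on a nonreducing gel, adding 20 mM iodoacetamide before heating. If present, harvest above 80% viability, check aeration in large flasks, and try 32°C from the day after transfection.
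- Spin concentrators create very high concentrations at the membrane. Use five-minute spins at about 2,000 g, mixing between them, or use tangential flow for large volumes.
- The final buffer may be unsuitable. Screen histidine at pH 6.0 against HEPES at pH 7.5, each with 150 mM NaCl, with and without 5% sucrose or 150 mM arginine.

To find the damaging step, split one harvest between your current elution, the milder one, and a near-neutral, high-salt commercial elution buffer (avoid phosphate, which can precipitate with it). Run analytical SEC before and after concentration. Compare milligrams of dimer recovered, since percentage purity ignores precipitated material.

If only neutral elution works, adopt it and desalt promptly. If all three aggregate despite the culture changes, revisit unpaired cysteines, domain boundaries and the linker.

Finish with preparative SEC, confirm ligand binding, and snap-freeze single-use aliquots. If your assays tolerate it, add 0.01% polysorbate 80 after the last concentration step, because concentrators retain its micelles.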